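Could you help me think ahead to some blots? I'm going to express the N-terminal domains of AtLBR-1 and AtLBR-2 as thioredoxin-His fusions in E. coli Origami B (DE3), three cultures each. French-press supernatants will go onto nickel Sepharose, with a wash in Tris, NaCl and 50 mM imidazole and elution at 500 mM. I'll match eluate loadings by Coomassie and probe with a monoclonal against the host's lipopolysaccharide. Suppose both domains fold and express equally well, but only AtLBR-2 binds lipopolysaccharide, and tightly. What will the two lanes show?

I start with whether a complex would reach the eluate. French pressing releases plenty of outer-membrane fragments into the supernatant, so both fusions meet host lipopolysaccharide. Tris, salt and imidazole should leave a tight interaction intact, so AtLBR-2 should carry its ligand through the column.

My main concern is that lipopolysaccharide could also ride along on the resin, the thioredoxin-His tag or contaminating proteins. With no detergent in the wash, some surely will. But the tag, resin and handling are the same for both fusions, and equal folding removes the likeliest reason for one to trap more. To hide the difference, this shared background would have to approach the specifically bound amount.

As a rough estimate, one 3–4 kDa lipopolysaccharide per 40–45 kDa fusion is about 80 μg per mg of protein. Ordinary carryover after a well-washed nickel column varies widely, but is more often around 1–10 μg per mg. That is a lot for an endotoxin assay, yet well below even partial loading of a tight binder, which may also retain aggregates containing many molecules. I expect it to add a faint signal without erasing the contrast.

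I also wonder where the signal will run. Heating in SDS will separate the noncovalent complex, and Origami B is a B-strain derivative with rough lipopolysaccharide lacking O-antigen. Your antibody is against the host's form, so detection should be fine, provided this small species stays on the gel.

So I expect a strong signal in the AtLBR-2 lane and a faint or undetectable one in the AtLBR-1 lane, consistently across the three cultures. It should be a band or short smear near the dye front, well below the Coomassie-stained fusion and without a ladder. I would use a high-percentage gel and stop it early. A tag-only eluate would define the background, and AtLBR-1 should resemble it.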